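A negative PCR on cat faeces is easily read as an absence of parasites. However, bead-extracted DNA can retain inhibitors that conceal an infection. Washing the faeces with chloroform and methanol before extraction reduces the interference.

Similarly, USER II, an enzyme mix that opens hairpin sequencing adapters, cuts poorly in a finished ligation. An unidentified leftover is probably responsible, and column purification restores cutting. Both reactions falter with their target present.

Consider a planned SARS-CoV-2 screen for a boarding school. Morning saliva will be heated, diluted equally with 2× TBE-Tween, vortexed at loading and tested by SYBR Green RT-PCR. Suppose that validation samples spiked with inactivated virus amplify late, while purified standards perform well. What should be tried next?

When only crude material underperforms, suspect that its other contents are hindering the reaction. Here vortexing probably supplies inhibitory particles, as the faecal extract and ligation supply their contaminants. Infected pupils could be missed.

Unlike those cases, this one may improve without purification. After mixing in the buffer, let tubes stand for at least five minutes, then take 5 µL from above the sediment. Laboratories report inconsistent benefits, so compare vortexed and settled portions from individual spiked donors. Some samples can still lose viral signal despite normal amplification of the human RNase P control. For those, extract RNA or collect a swab.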